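In *Vibrio natriegens*, don't count on added diaminopimelate (DAP) to let you delete the last gene for a step in DAP synthesis. This matters when, for example, you remove both asd genes for antibiotic-free plasmid maintenance. The usual *E. coli* approach is to delete on DAP medium and complement afterwards. In *V. natriegens*, removing the last Asd or the last active aspartate kinase yields no mutants on medium with 0.25 g/L DAP. For aspartate kinase, this holds with both allelic exchange and NT-CRISPR, even with lysine, threonine, methionine and ectoine added. The evidence is thin and comes from one background, DSM759 Δdns.

The cause is unknown. The cells may be unable to import DAP, which they need for their cell wall. Alternatively, DAP may enter but the mutants grow too poorly to be recovered.

First identify which deletion removes the last active isozyme. There are two active Asd enzymes and four confirmed aspartate kinases: LysC1, LysC2, ThrA and MetL. The annotated fifth, LysC3, is no backup, since deleting those four fails even when it remains. Either single asd mutant grows unsupplemented, and kinase mutants that keep lysC1 or lysC2 need no DAP, so easy early deletions say nothing about whether feeding works. However, a strain relying on LysC1 alone fails to grow on mineral medium when lysine is added to threonine and methionine.

Before relying on a DAP-fed intermediate, attempt the last deletion side by side in a complemented strain and in an empty-vector strain given DAP, lysine, threonine and methionine. Leave the guide target and homology arms out of the complementing copy, and identify chromosomal deletions by diagnostic PCR.

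Added DAP also lets a DAP-auxotrophic conjugation donor grow, and its colonies can pass for mutants. A workable way to exclude it is to give the recipient a kanamycin-resistance helper plasmid and select with 250 µg/mL kanamycin.

If the fed strain yields DAP-dependent mutants, feeding is usable. If only the complemented strain yields mutants, continue with those, though this doesn't prove an import defect. If neither does, check the editing and the complement's expression.

The problem doesn't extend to every auxotrophy: a mutant lacking ThrA and MetL grows with threonine and methionine at 0.2 g/L each. Whether it extends to later steps such as dapA, other DAP doses or other strains is open, so check there too.

Unless feeding works in your strain, the first thing to try is complementing before the last deletion. This is standard for essential genes, though its success here isn't established.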